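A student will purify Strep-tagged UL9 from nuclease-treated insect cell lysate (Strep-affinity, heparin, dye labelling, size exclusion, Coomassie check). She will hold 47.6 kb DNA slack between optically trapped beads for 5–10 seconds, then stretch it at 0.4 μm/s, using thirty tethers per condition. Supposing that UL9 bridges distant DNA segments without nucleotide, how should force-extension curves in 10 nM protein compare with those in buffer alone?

The buffer curve provides the baseline. A 47.6 kb duplex has a contour length of about 16.2 μm and should follow a smooth worm-like chain curve, with little force until it approaches that length and overstretching near 65 pN if torsionally unconstrained. When slack, it rearranges in roughly a second or less, so 5–10 seconds allows many encounters between distant segments, provided the beads are only a few micrometres apart.

The protein condition also contains whatever accompanied UL9 through purification, and this does not cancel against buffer. Residual nuclease is one candidate, but affinity, heparin and size-exclusion steps followed by dilution to 10 nM should leave very little. It would also cause nicks or broken tethers, which would not resemble repeated loop release. A contaminating DNA-bridging protein could escape Coomassie detection, but at a few percent of the preparation it would be subnanomolar and would need to be unusually potent to dominate.

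Labelled protein might also aggregate or stick DNA to the beads, shortening tethers without true bridging. Size exclusion after labelling removes free dye and existing aggregates, and the low concentration limits new ones. Occasional bead adhesion is possible, but is unlikely to explain multiple ruptures across most of thirty tethers. Bead and trap calibration should be effectively the same in both conditions, since so little protein barely changes the solution.

The UL9 curves should therefore rise in force at shorter extensions than the controls, because bridges hold DNA in loops. Stretching should produce a sawtooth pattern, with each abrupt force drop marking a bridge rupture and a gain in contour length equal to the released loop, about 0.34 μm per kilobase. The number and size of events will vary between tethers, and the curves should approach that of bare DNA as the last bridges break. Buffer-only curves should remain smooth.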